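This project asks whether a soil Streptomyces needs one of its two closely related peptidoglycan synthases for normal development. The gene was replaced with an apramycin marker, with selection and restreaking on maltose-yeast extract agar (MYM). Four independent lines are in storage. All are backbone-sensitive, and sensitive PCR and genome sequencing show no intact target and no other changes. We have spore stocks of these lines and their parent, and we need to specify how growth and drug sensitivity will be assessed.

All comparisons will use the existing lines on MYM. A separate high-sucrose recovery step deserves consideration when routine selection fails to yield a wall synthesis mutant, because that failure can mimic essentiality even with a backup enzyme present. Here, routine selection produced verified deletions, so there is no recovery barrier to address and no reason to remake them.

We will plate equal numbers of viable spores from each line and the parent, using the same batch of agar at 30°C. After seven days, a scorer unaware of strain identity will record colony diameter, hyphal form and spore yield. Each independent line will count as one biological replicate, with its repeated plates averaged. We will report differences from the parent with confidence intervals.

We will also spot dilutions on low doses of penicillin and ampicillin, with tetracycline and drug-free controls, because normal growth can conceal a wall defect. Any consistent phenotype will be checked by complementation. The gene will be reported as dispensable on MYM, without assuming that its relative is responsible.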